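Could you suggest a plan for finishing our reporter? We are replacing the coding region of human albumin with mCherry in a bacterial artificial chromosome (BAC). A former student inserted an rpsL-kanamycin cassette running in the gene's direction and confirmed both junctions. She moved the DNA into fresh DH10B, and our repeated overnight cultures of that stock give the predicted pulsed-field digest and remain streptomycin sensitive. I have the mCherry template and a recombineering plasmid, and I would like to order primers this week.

Use the intermediate you have and go straight to the exchange. Cassette orientation becomes a concern when an intermediate cannot be recovered or maintained in E. coli, as can happen with a same-direction cassette at human transthyretin. Yours keeps its digest and streptomycin sensitivity after retransformation and regrowth. That is the test an orientation has to pass, so building a reversed version would gain you nothing.

1. Amplify mCherry with 50-base homology arms matching the DNA on either side of the cassette. Arrange them so that mCherry reads in albumin's direction.
2. Introduce the recombineering plasmid, induce its functions, and electroporate the purified product. Include a control without DNA.
3. Let the cells recover, then select with streptomycin and the backbone antibiotic.
4. Screen both junctions by PCR, because mutations in rpsL also produce resistant colonies.
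5. Retransform a positive BAC into fresh cells to remove residual intermediate, and confirm that kanamycin resistance is gone.
6. Repeat the pulsed-field digest, and sequence the reporter and both junctions before freezing stocks.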